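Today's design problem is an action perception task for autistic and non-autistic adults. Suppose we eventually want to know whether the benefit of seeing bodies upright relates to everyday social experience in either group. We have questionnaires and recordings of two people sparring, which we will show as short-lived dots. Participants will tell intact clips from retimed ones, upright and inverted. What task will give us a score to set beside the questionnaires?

Retime the joints within each limb separately. Sliding whole limbs against each other sounds more configural, but gives about equal thresholds in both orientations, even in viewers who otherwise show a clear cost. You might wrongly conclude that your participants lack biological motion processing.

Use headless figures with three randomly chosen limbs apiece, and randomly distribute three random time offsets over each limb's three joints. Show both alternatives for 1.5 seconds, with nine dots changing joints every 120 milliseconds, and invert them together. Vary the offset spread to find each orientation's 75 percent correct threshold. Your score is inverted divided by upright.

Is that sure to work? With this two-fighter display, you can rely on the contrast between schemes, and ordinarily expect an average ratio near two, though individuals vary. Whether your groups differ is what you are measuring. For longer clips, the contrast isn't established, so you would try both schemes, matched and interleaved, and look for a reliably larger within-limb ratio. For our task, we will stay at 1.5 seconds and scramble within limbs.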